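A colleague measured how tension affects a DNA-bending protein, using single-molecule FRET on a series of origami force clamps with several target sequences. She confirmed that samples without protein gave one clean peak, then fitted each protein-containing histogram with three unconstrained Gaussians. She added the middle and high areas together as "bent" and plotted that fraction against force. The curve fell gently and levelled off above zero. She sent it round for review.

Published as it stands, this curve could overstate bending at high force and understate the protein's sensitivity to tension. Middle density sometimes requires protein and origami together without reflecting bending, and her control cannot detect that. Counting a background share m as bent raises the true fraction f by m(1 − f). If a tenth of events were background, a true 10% would read as 19%.

She should measure each labelled sequence as a free duplex, with and without protein, under identical conditions and burst selection. She also needs a clamp with its spring cut.

Should the middle density be missing from the duplexes but persist across clamps, including the cut one, she should refit with its area held constant. Normalised histograms with widely spaced outer peaks can supply the value. The quantity to plot is then A_bent/(A_bent + A_unbent), after checking residuals and trying other plausible constants. Any bent peak that the duplex places at mid-range still counts, although overlap makes its area less certain.

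Should the extra density appear on duplexes or vary systematically, it needs investigation and must not be fixed.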